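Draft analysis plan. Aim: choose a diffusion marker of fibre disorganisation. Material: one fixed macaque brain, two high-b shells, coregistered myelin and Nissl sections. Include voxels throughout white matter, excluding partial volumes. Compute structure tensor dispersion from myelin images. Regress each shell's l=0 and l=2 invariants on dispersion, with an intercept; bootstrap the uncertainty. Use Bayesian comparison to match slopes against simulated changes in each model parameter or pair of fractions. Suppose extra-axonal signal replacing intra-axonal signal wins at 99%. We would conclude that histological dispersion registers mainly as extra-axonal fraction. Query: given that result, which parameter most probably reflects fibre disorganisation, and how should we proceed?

Start with what each invariant can see. If you only spread out the orientations of otherwise identical fibres, the l=2 invariant falls while l=0, the spherical mean, stays fixed. Replacing intra-axonal with extra-axonal signal lowers both at high b. So your winning model would probably be telling you that the spherical mean falls where histological dispersion rises, which orientation alone cannot cause.

Why would it fall? Matching slopes to simulated changes works when one thing varies and the rest stays put, or varies independently. Your slope comes from comparing different tracts. Moving from corpus callosum to crossing or superficial white matter changes packing, myelination and cellularity along with dispersion. The intercept removes none of that covariation, and bootstrapping only measures how precisely you have estimated the mixed slope. Since your candidates do not include dispersion and fraction changing together, even a modest l=0 slope can eliminate pure dispersion and hand 99% to a fraction swap.

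Could something more mundane explain it? Excluding partial volumes makes grey matter and fluid contamination small. Fixation changes diffusivities, but leaves the spherical mean independent of orientation. Sectioning matters more, because fibres running through the plane can look disordered to a two-dimensional structure tensor even when coherent. That would weaken the true l=2 relationship and further handicap the dispersion model.

I therefore think the orientation dispersion parameter remains the most probable marker of disorganisation, with extra-axonal fraction reflecting tissue composition that accompanies it. I am confident that the 99% cannot establish your conclusion, though less sure which covariate is responsible.

Rerun the comparison with myelin staining and Nissl cell density as covariates, and restrict it to voxels whose fibres lie mainly in the section plane. I expect the l=0 slope to shrink and the preference to move towards orientation dispersion. If the slope persists, report it as an accompanying compartment change.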